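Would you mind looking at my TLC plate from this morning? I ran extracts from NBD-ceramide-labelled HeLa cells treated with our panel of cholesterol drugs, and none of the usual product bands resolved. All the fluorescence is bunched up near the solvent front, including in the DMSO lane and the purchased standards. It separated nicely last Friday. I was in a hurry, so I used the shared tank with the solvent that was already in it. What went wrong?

The solvent in the shared tank is almost certainly the culprit. From your description, it was too polar and carried everything up with the front. Because the purchased standards did the same, you can rule out the cells, drugs and extraction as the cause. Most likely someone had left a different system in there. Alternatively, it was the right mixture but had sat long enough to lose chloroform, leaving it richer in methanol and water.

Rerun with a fresh batch of Friday's solvent in a clean, dry tank. If you need a recipe, chloroform, methanol and water at 65:25:4 by volume is a common choice. Line the tank with filter paper, let it equilibrate with the lid on for about 30 minutes, and keep the solvent below the origin. Dry the spots fully, run the plate away from light and stop about 1 cm from the top. NBD-ceramide should run highest, followed by glucosylceramide, with sphingomyelin nearest the origin.

Before committing your samples, run just the standards on a spare strip. If they separate, you have confirmed the cause and can go ahead. If they still run high, check the solvent bottles and proportions, then try a silica plate from a fresh pack, or one dried at about 110 °C for 30 minutes, since damp silica retains lipids less well.

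If you have no extract left, keep this morning's plate in the dark, because the lipids are probably recoverable. Scrape the fluorescent zone from each lane into its own glass tube and elute twice with chloroform, methanol and water at 1:2:0.8. Spin out the silica, dry the pooled liquid under nitrogen and respot in a little 2:1 chloroform and methanol. Avoid a phase split, as some short-chain NBD-sphingomyelin would be lost to the aqueous layer. Recovery may vary between lanes, so express each product as a fraction of its lane's total fluorescence and confirm any drug effect with a fresh labelling.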